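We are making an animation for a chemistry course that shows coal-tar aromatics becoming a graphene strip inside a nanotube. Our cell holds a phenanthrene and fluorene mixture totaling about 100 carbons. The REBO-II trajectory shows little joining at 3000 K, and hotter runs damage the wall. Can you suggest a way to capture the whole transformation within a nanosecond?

Hydrogen plays two roles in these trajectories: it obstructs joining, and it keeps the finished strip flat by terminating its edges. Driving it all off would probably give you a movie of cage formation.

Stay at 3000 K and soften C–H to around 3.8 eV by moving its attractive exponent from 1.4344 to 1.54 Å⁻¹. Explore neighboring values 0.01 apart, since the margin is small. Animate a run ending flat, full of hexagons and with nearly one attached hydrogen per three guest carbons. Tell students that this tuned model establishes neither real rates nor mechanisms.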